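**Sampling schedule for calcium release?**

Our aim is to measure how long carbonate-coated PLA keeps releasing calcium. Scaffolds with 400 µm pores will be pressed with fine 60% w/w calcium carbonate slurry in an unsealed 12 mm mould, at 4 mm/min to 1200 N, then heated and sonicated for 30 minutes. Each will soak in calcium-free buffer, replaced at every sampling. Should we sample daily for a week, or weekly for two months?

**Best answer**

Loose powder causing a false early burst is what most readers will raise, but your sonication deals with that.

Your timetable rests on the starting load, and that comes from a lengthy squeeze with an escape route for liquid. Under those conditions, solids can be stranded as the fluid that should carry them runs off. Water probably leaves your mould before much carbonate has reached the pores. Whatever the mechanism, 4 mm/min gives a meagre coating, so release could fade early and you would underrate how long a properly coated scaffold lasts.

Settle the loading before the calendar. Roomy pores and the correct force do not ensure infiltration, which is governed by how fast the plunger moves. Use 100–200 mm/min in one continuous stroke to the target, checking on a spare that it stays below yield. Weigh each scaffold dry before and after coating, expecting mineral to make up around 6–8% of the final mass if you heat at 155 °C for 45 minutes. Then follow a few of these rapidly pressed scaffolds daily, and space the main samples according to how quickly that load is used up.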